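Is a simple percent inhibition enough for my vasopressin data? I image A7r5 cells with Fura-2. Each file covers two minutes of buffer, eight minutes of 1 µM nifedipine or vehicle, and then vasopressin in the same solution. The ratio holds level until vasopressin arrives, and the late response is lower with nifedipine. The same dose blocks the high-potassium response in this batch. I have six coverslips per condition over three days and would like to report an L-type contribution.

The level ratio during those eight minutes of nifedipine is the useful detail, and it means that the ordinary calculation is fine.

People worry about this experiment because the drug can produce a Ca²⁺ signal of its own in some non-excitable cells, including lung fibroblasts, although how widely this happens is poorly known. When preincubation goes unrecorded, a shifted starting level or partly emptied stores can look like inhibition. Your files cover that period and contain no such signal. You also have a smooth muscle line with well-established L-type currents and a potassium response that the drug blocks. You can work with the data you have.

1. Subtract background from the 340 nm and 380 nm images, and divide the first by the second for each cell.

2. Average the ratio over the opening two minutes, and subtract that value from the cell's trace.

3. Extract the early maximum and the mean over a late window. Use identical timing and exclusion rules for every file, and do not pick the window that gives the biggest difference.

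4. Reduce each coverslip to one mean peak and one mean plateau. Your sample size is six per condition, because cells sharing a bath are not independent. Counting them separately would make the result look far more precise than it is.

5. Compare treatments with day included as a blocking factor, so that each drug run is judged against vehicle from the same session.

6. Calculate percent inhibition as 100 × (1 − drug response / vehicle response), separately for peak and plateau, and give confidence intervals.

Show a full trace from each condition beside the coverslip values. If the plateau reduction holds up across coverslips, you can say that L-type channels contribute to the sustained vasopressin response. Some signal will probably remain, since vasopressin also releases stored Ca²⁺ and opens other entry routes.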